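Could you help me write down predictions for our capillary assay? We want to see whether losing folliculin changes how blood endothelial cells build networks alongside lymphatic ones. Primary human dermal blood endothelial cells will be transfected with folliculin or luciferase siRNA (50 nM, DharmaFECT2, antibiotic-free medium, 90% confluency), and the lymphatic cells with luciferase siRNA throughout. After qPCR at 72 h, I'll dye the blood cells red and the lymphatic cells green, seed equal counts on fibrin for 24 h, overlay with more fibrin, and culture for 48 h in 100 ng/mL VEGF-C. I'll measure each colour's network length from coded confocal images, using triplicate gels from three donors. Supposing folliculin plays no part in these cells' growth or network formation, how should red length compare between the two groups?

A blood endothelial cell in this assay first encounters lipid and siRNA complexes while sitting in a nearly confluent monolayer. It takes them up over several hours and may suffer membrane stress or die. Fewer living cells could certainly build a shorter network. However, the luciferase control receives the same lipid and RNA dose, and high confluency and antibiotic-free medium both limit toxicity. The survivors then have three days to recover before equal numbers are seeded, so early losses are largely cancelled. To shorten one group's network, death would have to be both delayed and specific to the folliculin siRNA. Death from folliculin loss itself is excluded by the supposition, and shared reagent toxicity supplies no such difference.

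Inside the cell, the guide strand may also repress a few unintended transcripts, and these will differ between the two sequences. This is possible at 50 nM, but it would have to affect survival or sprouting enough to exceed ordinary variation between gels. Nothing given suggests that, so it is a reason to confirm any observed difference with a second siRNA, without being grounds to predict one.

The cell is then dyed, detached, held briefly in suspension and seeded. It spreads on fibrin for a day, is covered, and spends two days elongating and joining its neighbours in VEGF-C. Its handling, dye and lymphatic partners are the same in both groups. By imaging, six days after transfection, some folliculin may have returned, but if the protein plays no part in these behaviours, its level makes no difference to length.

The prediction is therefore that red network length will be about the same in both groups, with a folliculin-to-luciferase ratio near 1 despite clear knockdown by qPCR. Absolute lengths may vary considerably between donors, but the three within-donor ratios should scatter around 1 with no systematic shortening or lengthening.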